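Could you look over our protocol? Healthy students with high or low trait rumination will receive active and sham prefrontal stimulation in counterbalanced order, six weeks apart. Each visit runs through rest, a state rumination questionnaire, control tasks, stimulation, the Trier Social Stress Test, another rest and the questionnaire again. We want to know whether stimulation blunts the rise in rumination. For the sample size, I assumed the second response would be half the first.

Half is too hopeful. Among high ruminators, reliable increases over an early baseline can drop from roughly four in ten to almost none, even while heart rate, stress and negative affect still rise. Counterbalancing cannot restore that response, so I would use parallel groups with one exposure.

If you keep the crossover, prespecify and power a first-visit comparison between groups. Include zero and negative second-visit changes in your simulations.

Keep both ratings after matched rests, and add one immediately before the stressor. About a third of high ruminators may finish the second visit reliably below the early baseline, but scores can fall before stress begins, hiding a later rise.

For each visit and trait group, calculate (post − pre) / (SD × √(2 × (1 − r))) against both baselines. Here SD is the baseline standard deviation and r is reliability, both held constant across visits. Count values above 1.96, below −1.96 and in between separately. Call the induction failed only if, against both baselines, increases are near the chance rate of 2.5% and the mean does not rise.

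These expectations rest on limited evidence, so pilot both visits if you can.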